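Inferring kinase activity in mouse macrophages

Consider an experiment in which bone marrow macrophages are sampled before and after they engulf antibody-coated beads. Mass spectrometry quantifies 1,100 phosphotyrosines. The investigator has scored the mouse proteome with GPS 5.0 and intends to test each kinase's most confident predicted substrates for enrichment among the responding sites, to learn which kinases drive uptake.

The telling detail is that GPS tyrosine models are being used to distinguish kinases. On human data, their substrate sets become more alike as the cutoff tightens, even across families. Their best scores may converge on well-studied sites, although this explanation is unproven. Mouse predictions need their own measurement.

1. Restrict unfiltered scores to known mouse phosphotyrosines, and build sets at false-positive rates of 15%, 9% and 4%.
2. For every kinase pair, calculate the Jaccard index, J = intersection size/union size. At each rate, count kinases with any partner at about 0.5 or above.
3. Draw those pairs as a network, and see whether clusters cross families.
4. At 4%, count kinases per site. Group sites by how many databases list them, and compare adjacent groups with Kolmogorov-Smirnov tests. Counts that climb with listings suggest study bias.
5. Adopt the rate with the least overlap and acceptable coverage, even if it is the loosest.

Kinases that still overlap strongly should be reported together, since the same responding sites can make all of them appear active. Distinct sets are not necessarily accurate ones.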